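Can a model fit well and still mislead? In some molecular simulations, the energies of lone atoms are fixed from the training average. The fitted interactions compensate, and ordinary tests look fine, but unsampled barriers can become downhill slopes, probably because the model lacks a deep binding well.

Likewise, neutron studies of thin films usually require one structure to describe samples containing different hydrogen isotopes. Buried layers sometimes differ, possibly because deuterium affects assembly, and the shared fit can warp to accommodate them. Both analyses impose something, and their free parameters bear the error.

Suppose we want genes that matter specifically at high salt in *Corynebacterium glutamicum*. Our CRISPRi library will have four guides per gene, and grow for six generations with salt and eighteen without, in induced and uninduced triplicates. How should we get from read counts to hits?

Some rule must connect the two durations. Simple proportionality would be our fixed atomic energy or common structure, leaving the salt effect to compensate. Real libraries can scale nonlinearly, so division by generations risks false hits: plateaus would exaggerate costs in salt, and knockdown lag would understate them.

With no external reference to supply the right rule, we consult the library. Plot long against short log2 fold changes. Unless the trend is straight with slope three, correct as follows.

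Calculate strain doublings, n = m + log2((x + 0.5)/b), from culture generations m, induced counts per million x, and mean uninduced counts per million b. Align all induced samples using limma's cyclic LOESS to obtain n*. This assumes most guides behave alike across conditions. Rebuild induced counts as b × 2^(n* − m), restore read totals, and round. Replot, then fit ~ condition * exposure in DESeq2, coding exposure as generations if the slope is three, or as induced versus uninduced if it is near one.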